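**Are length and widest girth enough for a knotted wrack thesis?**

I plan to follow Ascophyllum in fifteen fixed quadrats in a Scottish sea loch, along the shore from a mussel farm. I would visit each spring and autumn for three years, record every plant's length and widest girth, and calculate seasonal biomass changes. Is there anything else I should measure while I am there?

Yes, add the circumference around all shoots 2–3 cm above the holdfast. Mussels are likely to settle at your site, and field experience suggests that they inflate the widest girth and can make shoots difficult to separate without snapping. The usual formula squares that girth, so an extra 10% becomes 21% more estimated wrack. Your seasonal signal could partly be mussels arriving and leaving.

The base can be reached with little disturbance, though how much error that saves is still unknown. Expect about twice the log-scale scatter that your planned predictor gives on harvested plants.

Take length and basal girth on plants over 10 cm, holding tape height and tension steady and noting fouling. Length is enough for those of 2–10 cm, and smaller ones are just counted. Measure, harvest, clean and weigh plants outside your quadrats, then regress log mass on log(length × basal girth), or log length for the small class. Back-transform with a bias correction, sum and divide by area.

Start this on your first visit, even if the plants look clean, and take widest girth only while the shoots come apart undamaged.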